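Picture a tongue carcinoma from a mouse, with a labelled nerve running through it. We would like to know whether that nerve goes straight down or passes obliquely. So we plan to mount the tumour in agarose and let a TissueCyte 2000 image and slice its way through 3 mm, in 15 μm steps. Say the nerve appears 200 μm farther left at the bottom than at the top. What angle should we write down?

Write down four degrees, and you could be crediting the nerve with something the imaging did. In TissueCyte 2000 runs on tumours in agarose, the last plane lands up to a few hundred microns sideways of the first. You won't notice by scrolling, because each plane is within about 20 μm of the next. And aligning on the nerve would erase any true slope along with the false one.

So we add objects whose shape we know. Slice a ball at any height, and the circle has the same centre. Scatter 90 μm fluorescent beads around the tumour, follow their centres between sections, and find the set of plane shifts that best explains all their movements. Plot those shifts against depth, in both directions.

Do opposite sides disagree? Then look for rotation, deformation or stitching trouble. Do they agree? Subtract the shifts, and make sure that beads you kept out of the calculation come out vertical.

Even vertical beads can't tell you whether the tumour moved in its gel. So remeasure the nerve, compare it with an independent reference, and write down the angle when the two agree.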